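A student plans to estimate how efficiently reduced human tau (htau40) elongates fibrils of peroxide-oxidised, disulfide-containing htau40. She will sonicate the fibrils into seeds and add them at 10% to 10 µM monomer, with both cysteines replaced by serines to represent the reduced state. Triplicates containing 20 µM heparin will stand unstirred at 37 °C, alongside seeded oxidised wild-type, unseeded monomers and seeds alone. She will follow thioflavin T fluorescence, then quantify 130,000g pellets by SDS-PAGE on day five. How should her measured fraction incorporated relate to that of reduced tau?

Elongation requires incoming tau to adopt the fold at the seed's end. Reduced tau and the serine mutant both lack the disulfide, so both face any conformational barrier that oxidised seeds impose.

Could the serines themselves prevent stacking onto the seed's cysteines? That would require a strong preference for sulfur over oxygen at those two positions. Serine is close to cysteine in size and shape, though more polar, and tau lacking cysteines readily forms fibrils with heparin. The backbone hydrogen bonds and main aggregation motifs are retained, so a modest rate difference is much more plausible than a block. The mutant also avoids a reducing agent, which could break the seeds' disulfides.

Seeds alone give the pellet contribution to subtract, unseeded monomers reveal spontaneous assembly, and oxidised wild-type confirms that the seeds are active.

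Her corrected fraction incorporated should therefore approximate that of reduced tau. If the mutant stays soluble while oxidised wild-type pellets, she can reasonably conclude that reduced tau elongates these fibrils poorly.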